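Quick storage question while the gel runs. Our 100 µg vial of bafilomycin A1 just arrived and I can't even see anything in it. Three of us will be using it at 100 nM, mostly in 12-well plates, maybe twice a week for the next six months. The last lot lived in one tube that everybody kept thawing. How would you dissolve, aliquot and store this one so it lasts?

I'd add 1.6 mL of anhydrous DMSO for a 100 µM stock, which is 1 µL per mL of medium (0.1% DMSO). An empty-looking vial is normal, since 100 µg is only a faint film.

- Bring it to room temperature and spin before opening, then rinse the walls and vortex. If the vial is too small, dissolve in 200 µL and transfer with rinses to reach 1.6 mL.
- Make 15 to 20 µL single-use aliquots in screw-cap tubes, each enough for one plate.
- Keep a month's supply at −20 °C and the rest at −80 °C, dark and dry, which should cover six months.
- Dilute into medium just before use.

You'll get 80 to 100 aliquots, so go to 10 µL if you each treat half a plate twice weekly.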